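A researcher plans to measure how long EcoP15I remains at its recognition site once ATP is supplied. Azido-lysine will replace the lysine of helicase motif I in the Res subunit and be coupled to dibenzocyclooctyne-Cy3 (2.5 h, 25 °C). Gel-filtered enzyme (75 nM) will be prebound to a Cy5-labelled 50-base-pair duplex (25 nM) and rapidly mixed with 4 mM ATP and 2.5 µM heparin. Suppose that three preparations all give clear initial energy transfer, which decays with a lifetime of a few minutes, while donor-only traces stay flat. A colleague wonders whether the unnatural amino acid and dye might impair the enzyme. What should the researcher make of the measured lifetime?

The obvious reading is that EcoP15I stays at its site for a few minutes after ATP arrives. Initial energy transfer shows binding, heparin prevents rebinding, and flat donor-only traces argue against Cy3 bleaching.

A surface label often does little harm, but this one replaces the lysine of helicase motif I, the Walker A residue that contacts ATP's phosphates and is needed for efficient hydrolysis. Substituting it and attaching a bulky dye should essentially abolish ATPase activity. EcoP15I needs that hydrolysis to switch into its sliding state and leave the site. Recognition is handled by the Mod subunits, so the inactive enzyme would still bind and give good energy transfer. All three preparations would share the defect.

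The colleague is therefore right. The lifetime most likely reflects slow, passive dissociation of an ATPase-defective enzyme, and omitting ATP should give a similarly slow decay. It should not be reported as the normal ATP-driven dwell time, which is probably much shorter. The researcher should move the label to a non-conserved surface position, confirm ATPase and cleavage activity, and measure again.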